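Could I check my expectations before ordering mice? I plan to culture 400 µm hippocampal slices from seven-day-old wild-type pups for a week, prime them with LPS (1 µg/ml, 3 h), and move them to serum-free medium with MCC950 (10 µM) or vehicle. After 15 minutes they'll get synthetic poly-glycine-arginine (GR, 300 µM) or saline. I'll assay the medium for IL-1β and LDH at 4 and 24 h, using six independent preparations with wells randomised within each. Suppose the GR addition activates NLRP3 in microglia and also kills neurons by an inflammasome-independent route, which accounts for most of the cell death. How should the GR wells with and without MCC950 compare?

Let's start with where this protocol comes from. Priming, briefly adding an inhibitor and then triggering NLRP3 is a routine built on macrophage monolayers. It relies on the drug reaching every cell quickly, and on the cells that make IL-1β also being the ones that release LDH. We have tissue, so we should check both.

Could MCC950 arrive too late? Slices thin during a week in culture, and a small molecule crosses a few hundred micrometres of tissue in roughly minutes to tens of minutes. At 10 µM, we are also around a hundred to a thousand times above its usual half-inhibitory concentration in cells. Penetration would have to be extremely poor to matter, and the drug remains present while the larger, stickier peptide works its way in.

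The second assumption doesn't carry over, but your prediction allows for that. Microglia supply most of the IL-1β while making up a small share of the tissue, so preventing their pyroptosis removes little LDH. Injured microglia could leak some pro-IL-1β that an ELISA detects, but the independent killing you specify is neuronal, so we'd expect only a modest residual signal.

We might also wonder whether any peptide at 300 µM would irritate the slices. Saline can't exclude that, and a control peptide would be needed to claim sequence specificity. However, both arms here receive the same GR preparation, and we have assumed how it acts, so this doesn't alter the comparison.

We should therefore expect much less IL-1β with MCC950, probably approaching the primed saline level, while LDH stays high and similar in both GR groups, with at most a small reduction. That should hold at both times, although the LDH rise will probably be clearer at 24 h. Unchanged LDH alongside suppressed IL-1β would mean the inhibitor worked while neurons died by the other route.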